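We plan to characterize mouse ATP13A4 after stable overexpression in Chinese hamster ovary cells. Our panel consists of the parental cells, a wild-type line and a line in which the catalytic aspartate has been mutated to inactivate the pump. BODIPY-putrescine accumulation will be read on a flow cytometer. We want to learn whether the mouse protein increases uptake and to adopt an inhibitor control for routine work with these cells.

The leading candidate for the control is the competing substrate methylglyoxal bis(guanylhydrazone), abbreviated MGBG. Simply adopting the standard inhibitor, benzyl viologen, would be unsafe. It suppresses native uptake in some cells but can miss uptake produced by ATP13A4 overexpression, possibly because it acts on an earlier step that varies with cell type. That explanation is unproven. The overexpression evidence also comes from just one human cell background, so both compounds must be tested in our hamster cells.

Each of the three lines will be divided among three pretreatments: 10 µM MGBG for 30 minutes, 1 mM benzyl viologen for 90 minutes, and time-matched vehicle. Serum will be heat-inactivated to restrict probe oxidation. Aminoguanidine will be excluded as a precaution, since it inhibits nitric oxide synthase, which supports endosomal polyamine entry. Cells will then receive 1 µM BODIPY-putrescine for two hours before washing and acquisition.

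Exposures will be brief and viability will be measured throughout, because ATP13A4 overexpression can make MGBG more toxic. We will avoid competition with excess spermidine or spermine, which can kill overexpressers.

The analysis will use mean fluorescence after subtraction of unstained background. Wild-type vehicle minus mutant vehicle will measure the uptake due to the mouse protein. Provided this is clearly positive, each drug will be scored as follows.

Fraction blocked = 1 − (wild-type treated − mutant treated)/(wild-type vehicle − mutant vehicle).

We will adopt a compound if it reproducibly lowers wild-type fluorescence, preserves viability and has little effect on the other two lines. Complete inhibition is not required, although we may titrate MGBG within tolerated doses. A drug that does nothing despite a wide gap between wild type and mutant will be judged unsuitable, and the gap will stand as evidence of transport. Attribution to ATP13A4 will always rest on that comparison, because MGBG is not selective and also inhibits the synthesis enzyme S-adenosylmethionine decarboxylase.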